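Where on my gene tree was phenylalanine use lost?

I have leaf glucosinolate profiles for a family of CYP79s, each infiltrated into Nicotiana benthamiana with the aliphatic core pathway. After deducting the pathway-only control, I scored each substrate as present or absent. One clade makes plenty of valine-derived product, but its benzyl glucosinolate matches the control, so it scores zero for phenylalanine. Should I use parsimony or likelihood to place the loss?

Recode those zeros as unknown before using either, because there may be no loss to place. The leaf's benzyl background can disappear when a highly active CYP79 is present. Your clade is clearly active, so the peak you deducted could be entirely its own product.

Rebuild the matrix from unsubtracted amounts, with detection limits. For candidate mean M and pathway-only mean B, the enzyme contributes between max(0, M − B) and M, ignoring sampling error and assuming it does not stimulate host production.

Then infiltrate again at identical strain doses, including both the pathway-only control and a comparably active CYP79 that does not use phenylalanine, such as CYP79D2. If benzyl glucosinolate vanishes with that enzyme but persists with your clade, weak phenylalanine use is plausible. Confirm it by measuring oxime formation in microsomes given phenylalanine alone. Evidence for suppression is limited to strong enzymes, so do not subtract the new control either.

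Repeat with the aromatic core pathway before scoring any absence, since the downstream genes shape the profile. Then reconstruct the trait, describing it as substrate acceptance in this host.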